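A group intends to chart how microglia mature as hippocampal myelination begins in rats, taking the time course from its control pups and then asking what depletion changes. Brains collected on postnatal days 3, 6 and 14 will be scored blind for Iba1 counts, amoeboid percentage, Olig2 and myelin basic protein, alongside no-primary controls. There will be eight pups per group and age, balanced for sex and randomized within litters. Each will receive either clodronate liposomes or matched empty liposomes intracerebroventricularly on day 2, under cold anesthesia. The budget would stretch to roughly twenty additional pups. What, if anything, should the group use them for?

On day 2, a control pup is taken from its dam, chilled until it stops moving, pierced through the cortex and given a bolus of liposomes into the ventricle beside the hippocampus. It is then rewarmed and returned. Nearby microglia encounter signals from damaged tissue within minutes, followed by lipid particles of just the kind that phagocytes engulf. Empty liposomes spare these cells, but may still prompt them to round up, migrate, divide and increase Iba1.

The first brain is collected about 24 hours later, when such a response could be strong. By day 6 it may be subsiding, and by day 14 it may be largely gone. The controls would then show many amoeboid cells early and ramified cells later, which is also the pattern expected from normal maturation. Because every pup is injected on the same day, age and time since injury cannot be separated.

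The existing safeguards address other problems. Blind scoring limits observer bias, no-primary sections reveal nonspecific secondary staining, and sex balance with randomization within litters protects the treatment comparison. Empty liposomes are also the right control for what clodronate adds. None of these shows whether the control time course resembles that of an undisturbed brain.

Adding pups to the present groups would raise each from eight to about eleven, sharpening the estimates while preserving the ambiguity. A day 10 collection would better sample the onset of myelination, but would inherit the same problem. Saline injections would isolate the lipid effect while retaining the cold and the wound. Only untreated animals supply the missing baseline.

The group should add eighteen pups that receive neither anesthesia nor injection, three of each sex at each age, randomized within the same litters and stained and scored alongside the rest. If their values closely track the empty-liposome values, a large procedural effect is unlikely and the planned time course is supported. If they diverge, maturation should be described from the untreated pups, with the empty-liposome group reserved for judging depletion.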